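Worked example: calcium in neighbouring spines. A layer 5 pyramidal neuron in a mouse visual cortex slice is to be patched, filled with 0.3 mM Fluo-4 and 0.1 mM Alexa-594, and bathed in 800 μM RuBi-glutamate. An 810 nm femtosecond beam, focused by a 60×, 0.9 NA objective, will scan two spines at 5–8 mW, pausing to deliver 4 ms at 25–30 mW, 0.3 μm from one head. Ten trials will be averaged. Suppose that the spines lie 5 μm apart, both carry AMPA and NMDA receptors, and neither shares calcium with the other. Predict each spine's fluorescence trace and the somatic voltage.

Since 810 nm light both excites the dyes and cleaves the cage, the first question is whether scanning stimulates the spines. Two-photon release varies with power squared, so 5–8 mW gives roughly 3–10% of the rate at 25–30 mW. The scanning beam also spends only microseconds at each position, against 4 ms for the stationary pulse. Each pass near a spine therefore releases roughly a hundredth as much glutamate or less, which diffusion and uptake clear quickly. Appreciable activation would require much slower scanning or higher power, and a flat baseline would confirm its absence.

The cage has other effects. At 800 μM, RuBi-glutamate can partly block GABA-A receptors, but a single-spine response does not depend on recruiting inhibition. It also absorbs some green emission, a steady loss that cancels in ΔF/F. Neither effect changes which spine responds.

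Fluo-4 at 0.3 mM is a substantial calcium buffer, so it will reduce and prolong the free calcium transient and may approach saturation. This limits quantitative interpretation, but still allows a clear fluorescence rise. Calcium sharing is excluded by the premise, and glutamate released 0.3 μm from one head will be greatly diluted and taken up before travelling 5 μm.

The targeted spine should therefore show a flat baseline, a brief gap during uncaging, and a Fluo-4 rise over tens of milliseconds that decays over roughly several hundred milliseconds. This mainly reflects entry through NMDA receptors, whose magnesium block is incomplete near rest. The neighbouring spine should stay at baseline, since the small depolarisation reaching it opens few calcium channels and its receptors lack glutamate. Alexa-594 should remain steady in both. The soma should show one subthreshold, mainly AMPA-mediated depolarisation, roughly 0.5–2 mV, rising over several milliseconds and decaying over tens of milliseconds, without an action potential.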